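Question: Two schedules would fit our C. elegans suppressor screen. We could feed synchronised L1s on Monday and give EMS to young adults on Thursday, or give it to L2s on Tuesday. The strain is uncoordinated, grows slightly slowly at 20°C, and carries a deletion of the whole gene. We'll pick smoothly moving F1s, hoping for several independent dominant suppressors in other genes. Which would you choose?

Best answer: People often fret about simply recovering revertants, but a deleted gene can't be restored by EMS. What separates your schedules is the amount of cell division left between treatment and the next generation. A mutagen leaves marks that turn into lasting changes only after a variable number of replications. Given plenty of divisions, that process finishes in the parent. Given few, it spills into the embryo and affects only some of its cells.

Thursday's worms would therefore probably give you mosaics, which move well but have no suppressor in the germline. The plates might look just as promising, yet most candidates would vanish at the next generation. Tuesday's apparent drawback is that one mutation in a tiny germline could fill a brood with copies. As it happens, these jackpots are much smaller than the arithmetic suggests: even for L1s, where you'd predict about thirty siblings, five or fewer is typical.

Choose the L2s. Their edge over L1 or L3 is uncertain, but their edge over adults is clear. Since your strain lags, watch a pilot plate for the pause in pumping at the first molt, and set Tuesday's treatment after it. Distribute the parents widely and search the plates several times during laying. Take several movers from each positive plate, since some will be sterile, but credit each plate with only one independent suppressor. Keep those whose F2 are about three-quarters suppressed or, occasionally, all suppressed.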